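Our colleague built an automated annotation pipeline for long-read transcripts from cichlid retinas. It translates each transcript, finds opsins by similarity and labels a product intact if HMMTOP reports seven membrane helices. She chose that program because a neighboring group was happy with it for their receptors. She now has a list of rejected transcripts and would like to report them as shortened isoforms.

Such labels arise when a model assigns each residue to the membrane or to one side of it, and a script counts the segments. One overlooked helix therefore rejects an intact protein. Because opsins resemble each other, the same error could reject a whole subfamily, however accurate the reads are.

The neighbors' experience does not settle this, and neither would a general benchmark score. Results differ between labs, and predictors can swap ranks between receptor collections for unknown reasons. HMMTOP may work well here, but she has to measure that.

She should pass well-characterized, full-length opsins from each major subfamily through her exact pipeline, using several predictors with different algorithms. For each tool and subfamily, she should record the fraction given seven helices.

She should then replace the single-program filter with curated annotation where available, or with a consensus in which predictors are weighted by accuracy and experimental topology dominates. Rejected transcripts and split votes need inspection against intact opsins to see whether any sequence is really missing.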